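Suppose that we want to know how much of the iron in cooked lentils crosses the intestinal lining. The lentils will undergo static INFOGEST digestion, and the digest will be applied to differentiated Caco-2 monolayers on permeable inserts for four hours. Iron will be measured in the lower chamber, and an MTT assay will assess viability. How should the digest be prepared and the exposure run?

Digests filtered at 10 kDa and diluted 1:10 lower transepithelial electrical resistance (TEER) within two to four hours, usually with acceptable MTT viability. Leaked iron could then be counted as absorbed. A 3 kDa membrane protects the barrier better, although the reason is unsettled.

Process the lentils alongside a water digest. Centrifuge at 4,500 × g for 10 minutes, then spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes, both at 4°C. Measure iron before and after, since recovery is not assured. Filter at 0.22 µm and dilute 1:10 in serum-free, phenol red-free DMEM.

Read TEER at zero, two and four hours, including identically washed medium-only controls, and then run MTT. Divide each later reading by that well's starting value, then by the corresponding control ratio. Both results, and viability, must reach 80% of control.

Findings vary among laboratories and some foods still fail, so test the lentil digest on your own cells. Measure transport once it passes with enough iron recovered.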